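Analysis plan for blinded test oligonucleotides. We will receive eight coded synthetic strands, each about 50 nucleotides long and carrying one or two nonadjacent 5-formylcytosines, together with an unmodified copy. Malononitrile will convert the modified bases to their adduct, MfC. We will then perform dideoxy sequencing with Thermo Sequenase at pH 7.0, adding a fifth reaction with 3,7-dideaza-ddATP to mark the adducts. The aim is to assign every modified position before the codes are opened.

All reactions will contain 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP. Although MfC is known for reading as T, we will not supplement dATP. This enzyme places both A and G opposite the adduct and pauses after A, producing bands that resemble termination. Favouring G reduces these bands without eliminating them.

Each 10 µL reaction will hold 3 pmol primer, 4 pmol template and 2 U enzyme and will run for two hours at 60 °C. Five separate tubes will receive 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP, 3 µM ddTTP or 112.5 µM 3,7-dideaza-ddATP. A sixth will receive no terminator and will define the background for that strand.

If the analogue produces bands at template T, we will repeat its reaction at a lower concentration. A ddGTP band alone will not establish C, since MfC also gives some termination in that lane. We will report a position as modified only when its analogue band clearly exceeds the matching band in the sixth lane.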